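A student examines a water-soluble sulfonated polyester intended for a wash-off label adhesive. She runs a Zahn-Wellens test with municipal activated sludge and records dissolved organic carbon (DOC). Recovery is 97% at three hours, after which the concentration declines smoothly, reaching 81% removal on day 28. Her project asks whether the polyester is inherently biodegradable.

**What would a quick verdict of "81% biodegraded" get wrong?** It would count any sorbed carbon as degraded, possibly overstating biodegradation severely.

**Why is the three-hour recovery insufficient?** Fragments released afterwards may stick to sludge or glass, even producing a smooth decline.

**What should she measure?** She needs 28-day oxygen uptake and DOC from the same sealed bottles, using 100–500 mg/L sludge solids at 2.5–4 mg per mg test carbon. Her verdict should rest on 100 × (test uptake − blank uptake)/theoretical oxygen demand, with 60% needed to pass.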